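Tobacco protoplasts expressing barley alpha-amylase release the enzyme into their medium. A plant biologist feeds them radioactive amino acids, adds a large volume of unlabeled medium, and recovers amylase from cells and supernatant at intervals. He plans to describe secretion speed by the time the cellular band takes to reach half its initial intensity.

Suppose labeling briefly outlasts dilution, adding a fraction a to the initial signal. With first-order secretion, later readings approximate (1 + a)exp(−kt), reaching one half at [ln(2) + ln(1 + a)]/k. Thus 20% extra label makes the answer roughly a quarter too long. Recovering ln(2)/k requires a = 0, so he should include cycloheximide in the diluting medium unless it proves unnecessary. Such lingering incorporation occurs in certain trypanosome lines, but protoplasts need their own check. If cellular plus secreted signal stays constant through a closely sampled, drug-free first half hour, dilution suffices.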